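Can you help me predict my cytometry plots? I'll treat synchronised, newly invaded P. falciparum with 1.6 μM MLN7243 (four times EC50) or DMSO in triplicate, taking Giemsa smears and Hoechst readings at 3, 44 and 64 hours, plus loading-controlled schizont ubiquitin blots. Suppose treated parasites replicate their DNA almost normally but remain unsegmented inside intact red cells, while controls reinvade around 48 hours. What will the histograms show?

Hoechst reports total DNA per red cell, so an unsegmented parasite and a segmented schizont with the same DNA content will fall in much the same place. Your groups should therefore separate only when the controls release their merozoites.

One possible complication is that arrested parasites could lyse or degrade their DNA by 64 hours. With the red cells remaining intact, that is more likely to broaden or slightly dim the bright peak than to erase it. Another is that the earliest controls may already have reinvaded at 44 hours, but with good synchrony this should add only a small ring peak.

Every histogram should have a large, nearly unstained peak of uninfected cells. At 3 hours, both groups will show the same low-fluorescence, one-genome ring peak, perhaps with a small shoulder from multiply infected cells. At 44 hours, both will show a broad, bright population, roughly 10 to 20 or more times the ring signal, with the treated peak overlapping the control or sitting slightly to its left.

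At 64 hours, controls will have largely lost that bright population and gained a new ring peak containing several times as many infected cells. Treated cultures will keep their high-DNA peak, with few or no new rings and unchanged or slightly lower parasitaemia. Use a logarithmic axis and make sure your gates retain the bright cells. The 64-hour plots will show the failure to release and reinvade, while your Giemsa smears will place the block before segmentation.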